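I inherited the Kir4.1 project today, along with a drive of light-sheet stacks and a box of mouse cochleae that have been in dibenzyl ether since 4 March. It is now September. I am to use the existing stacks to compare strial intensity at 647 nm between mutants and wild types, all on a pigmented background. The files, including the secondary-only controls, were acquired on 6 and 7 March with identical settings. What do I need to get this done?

My first concern is how long the tissue had been in solvent when it was scanned. Past a week or two, dibenzyl ether gives the stria a false far-red signal that can swamp real staining. These files were made on days two and three, so that problem does not touch them, whatever has happened in the box since.

I can measure them normally. I will hide the genotypes, trace the stria, subtract the secondary-only strial mean and compare the groups using one average per mouse. No storage correction is needed.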